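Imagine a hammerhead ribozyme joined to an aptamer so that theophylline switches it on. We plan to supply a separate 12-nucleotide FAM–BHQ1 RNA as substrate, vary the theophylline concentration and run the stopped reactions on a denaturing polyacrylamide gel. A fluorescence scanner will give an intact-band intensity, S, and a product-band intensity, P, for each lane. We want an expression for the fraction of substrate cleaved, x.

Let a lane contain N labelled molecules. Each intact molecule contributes a signal a, and each fluorescent product contributes b. With linear detection and background removed,

S = aN(1 − x) and P = bNx.

Define f = b/a. Then f × S = bN(1 − x), so P + f × S = bN, and

x = P/(P + f × S).

Both a and b describe molecules inside the gel, so f must hold there. Using P/(P + S) silently sets f to one, while assuming strong quenching makes it large. For one 12-nucleotide FAM–BHQ1 RNA on 20% denaturing gels in 1× TBE, neither is right. The intact form is a little over half as bright as the product, putting f somewhat below two. A true x of 0.5 then comes out near 0.6 with f set to one, and near 0.2 with f set to seven. An aptamer on the ribozyme leaves this reasoning unchanged, although another probe or gel recipe may give another value.

To find f, compare equally loaded lanes from an uncleaved start and a later time. If n molecules have been cut, the product band gains bn and the intact band loses an. Therefore,

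f = P(final)/[S(start) − S(final)].

With complete cleavage, this reduces to P(final)/S(start). No step assumes a mechanism. Chemical alteration of BHQ1 and extension of the RNA are both unproven possibilities, and the algebra holds for either.

At the bench, first identify the bands by mobility against inactive-ribozyme and no-ribozyme controls. Follow a theophylline-activated reaction in reaction buffer from time zero to its plateau. Load equal amounts beside the test samples, scan unstained, subtract background and calculate f. Since P + f × S equals bN, confirm that it is roughly constant across those lanes. Then use that f to calculate x at every theophylline concentration.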